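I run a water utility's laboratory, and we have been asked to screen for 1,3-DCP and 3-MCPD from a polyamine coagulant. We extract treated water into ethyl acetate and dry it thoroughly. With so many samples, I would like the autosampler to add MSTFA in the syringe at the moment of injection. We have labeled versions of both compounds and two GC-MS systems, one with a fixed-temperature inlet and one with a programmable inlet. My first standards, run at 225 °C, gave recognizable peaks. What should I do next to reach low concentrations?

Most analysts would stay at 200–250 °C and concentrate the extract further, but that leaves a likely loss untouched. MSTFA boils at roughly 130 °C, and a liner that hot probably clears it while much of the alcohol is still unreacted. Choose a temperature that retains the reagent.

First, make a benchmark. Heat one volume of standard with one volume of MSTFA for 60 minutes at 70 °C, without puncturing the cap.

Second, install a deactivated retention gap and add a high-boiling keeper such as propylene carbonate to the extracts. Load 1 µL of MSTFA, 0.2 µL of air and 1 µL of extract. Begin with the inlet at 100 °C, the oven at 60 °C, helium at 1.5 mL/min and a 60-second splitless period.

Third, make about four injections at each of 60, 80, 100, 140 and 225 °C. Calculate apparent yield as area per amount injected, divided by the benchmark's area per amount injected. Leave the labeled compounds out of this calculation, because ratios to them conceal the loss. Pick the setting with the best yield and precision for your limiting compound. Very low settings bring poor reaction, poor transfer and scatter.

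Fourth, on the programmable system, climb from 60 to 250 °C at 2 °C/s and stay splitless for 120 seconds. A constant cool inlet may deliver only a third to a half of the benchmark, whereas this ramp can deliver half or more, with 1,3-DCP gaining most.

Finally, spike both labeled compounds into the water before extraction and inject calibrants identically, which corrects for partial conversion. Test water fortified at your reporting limit, and follow high standards with blanks to detect buildup. Should you require full conversion, use vials at about 70 °C for at least 45 minutes.

These settings rest on narrow evidence and have not helped everywhere, so scan each instrument separately.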